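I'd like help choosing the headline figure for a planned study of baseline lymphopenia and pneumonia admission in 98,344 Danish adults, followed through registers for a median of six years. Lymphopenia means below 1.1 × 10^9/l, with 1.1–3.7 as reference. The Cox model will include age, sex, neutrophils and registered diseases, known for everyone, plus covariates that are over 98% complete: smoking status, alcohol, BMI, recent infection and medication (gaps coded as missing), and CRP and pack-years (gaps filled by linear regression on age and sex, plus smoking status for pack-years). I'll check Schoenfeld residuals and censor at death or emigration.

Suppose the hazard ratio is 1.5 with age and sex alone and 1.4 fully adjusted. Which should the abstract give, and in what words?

The choice depends on whether the adjustment is trustworthy, so I would first size up the missing data. Missing categories leave some confounding uncontrolled, and single regression imputation understates variability. However, each affected covariate is missing in under 2%, or fewer than about 2,000 of 98,344 people, against more than 96,000 with observed values. Adjustment as a whole moves the log hazard ratio from about 0.41 to 0.34. If you lose roughly 2% of that correction, the hazard ratio shifts by about 0.002. Even ten times that loss gives only about 0.02. Gaps would have to be heavily concentrated among lymphopenic people who later develop pneumonia to matter, and nothing here suggests that.

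Death also removes people from follow-up, perhaps faster among those with lymphopenia. Censoring at death is appropriate for a cause-specific hazard ratio, but it means that 1.4 describes the admission rate among people still alive and at risk. With pneumonia admission probably affecting a few percent over six years, the cumulative risk ratio should be fairly close, though somewhat lower if mortality differs substantially. Using the word "hazard" handles this.

Finally, an infection brewing at the blood draw could lower the count and prompt admission. That plays out over weeks, against roughly 300 weeks of follow-up, and you already adjust for recent infection, CRP and neutrophils. It would need a large early cluster of admissions to explain the result, which is unlikely and should be visible in your Schoenfeld residuals.

Give the fully adjusted 1.4 with its confidence interval. I would write: "Baseline lymphopenia (below 1.1 × 10^9/l, versus 1.1–3.7) was associated with a 40% higher hazard of hospital admission for pneumonia over a median of six years (multivariable-adjusted hazard ratio 1.4, 95% CI [lower–upper])." The age- and sex-adjusted 1.5 belongs in the results table.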